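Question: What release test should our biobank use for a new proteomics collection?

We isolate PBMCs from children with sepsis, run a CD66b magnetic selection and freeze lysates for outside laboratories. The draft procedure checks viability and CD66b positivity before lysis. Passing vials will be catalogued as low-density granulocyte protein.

Add CD14 to the stain for every preparation before lysing it. In sepsis, the beads can retain CD66b-low CD14⁺ monocytic cells, which pass a CD66b purity test and contribute their proteins to the vial. Plot both markers on live singlets without gating out monocytes, and list the monocytic and CD66b-high CD14⁻ granulocytic percentages under the name "CD66b⁺ cells enriched from PBMCs." To supply granulocyte protein, remove CD14⁺ cells first and restain the product. Evidence is limited, so your measurements must establish the extent in children.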